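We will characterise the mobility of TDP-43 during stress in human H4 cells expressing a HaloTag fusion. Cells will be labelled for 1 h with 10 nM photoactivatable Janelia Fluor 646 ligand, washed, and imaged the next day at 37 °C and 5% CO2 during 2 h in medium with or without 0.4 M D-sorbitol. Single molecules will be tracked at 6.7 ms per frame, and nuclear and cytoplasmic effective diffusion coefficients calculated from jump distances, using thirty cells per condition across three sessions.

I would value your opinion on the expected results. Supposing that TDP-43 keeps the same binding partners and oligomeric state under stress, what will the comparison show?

TDP-43 should diffuse more slowly with sorbitol in both nucleus and cytoplasm, even with unchanged partners and oligomeric state.

Adding 0.4 M sorbitol raises the medium from roughly 300 to 700 mOsm. Cells lose a substantial fraction of their water within minutes, crowding their contents and slowing proteins generally. Volume recovery may soften this over two hours, but is unlikely to erase it. Untreated cells experience no such crowding, so replication cannot separate it from a specific response.

Track HaloTag alone, and ideally an inert fusion of similar size, under identical conditions. Only slowing beyond that of these controls would suggest altered binding or assembly of TDP-43.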